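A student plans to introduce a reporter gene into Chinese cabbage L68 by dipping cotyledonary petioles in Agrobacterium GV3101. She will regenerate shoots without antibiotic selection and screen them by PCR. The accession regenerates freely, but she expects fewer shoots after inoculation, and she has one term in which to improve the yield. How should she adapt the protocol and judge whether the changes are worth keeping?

**1. What should she add, and when?**

She should germinate the donor seed for 4–5 days on medium containing 50 µM tenoxicam, then leave it out of all later media. In this system, that gives about 40% more total shoots. The obvious time to add a protective compound is alongside the bacteria or afterwards, but the same dose during co-cultivation or shoot induction gives no gain. Testing only those stages would make her discard something useful. Inoculation and co-cultivation together cost roughly one to two thirds of the shoots, so she should expect a partial recovery.

**2. Can she keep her usual hormone levels?**

Auxin needs tuning on inoculated explants. For L68, she should use 4 mg/L 6-BA with 0.5 mg/L NAA in both co-cultivation and shoot induction. That gives about a quarter more shoots than the usual 0.2 mg/L NAA, although the gain disappears at 0.6 mg/L. She should not assume that it adds to the tenoxicam gain. For routine regeneration without inoculation, she should stay at 0.2 mg/L, because 0.5 mg/L nearly halves those shoots.

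**3. How does she find out whether the treatment helps her?**

She germinates one batch on tenoxicam and another on solvent alone. She inoculates half the explants from each batch and mock-inoculates the rest, giving all four groups identical co-cultivation. After 25–30 days on shoot induction medium, she counts total and transgenic shoots, recording the explant from which each came.

A gain in total shoots only with bacteria points to protection from infection. A similar gain with and without them points to a general effect on regeneration. Only about 2% of unselected L68 shoots are transgenic, and shoots sharing an explant may share an origin, so extra shoots need not mean extra lines. She should keep tenoxicam if it gives more independent transgenic shoots than solvent alone.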